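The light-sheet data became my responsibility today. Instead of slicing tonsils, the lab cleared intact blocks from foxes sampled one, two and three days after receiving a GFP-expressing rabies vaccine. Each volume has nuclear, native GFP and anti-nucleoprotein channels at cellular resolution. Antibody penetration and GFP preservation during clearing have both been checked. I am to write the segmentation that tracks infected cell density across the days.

My mask has to come from nucleoprotein. It agrees with GFP on day 1, then builds up while some cells lack green fluorescence, so a GFP mask would exaggerate any decline whatever microscope we used. I will segment nucleated cells, keep those with cytoplasmic nucleoprotein above unvaccinated and secondary-only backgrounds, and divide by the total volume searched. GFP intensity will simply be another column in the table. Since this divergence has only been described qualitatively, I will also calculate what proportion of retained cells lacks GFP each day.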